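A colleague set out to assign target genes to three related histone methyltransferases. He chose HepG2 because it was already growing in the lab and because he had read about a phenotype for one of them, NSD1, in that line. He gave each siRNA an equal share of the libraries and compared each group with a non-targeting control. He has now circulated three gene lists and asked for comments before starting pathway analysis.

Review: Set the NSD1 list aside, as it probably reflects siRNA side effects and chance. HepG2 carries barely any NSD1 mRNA, roughly one part per hundred of TBP at best, and the reported phenotype cannot establish what his flask contains.

Expression needed confirming before the libraries were shared out. He should now compare every target with TBP in his control samples, then run RT-qPCR and blots beside a known expressing line. A band of the right size that vanishes on knockdown would justify keeping NSD1. Otherwise, future libraries should go to the enzymes he can detect.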